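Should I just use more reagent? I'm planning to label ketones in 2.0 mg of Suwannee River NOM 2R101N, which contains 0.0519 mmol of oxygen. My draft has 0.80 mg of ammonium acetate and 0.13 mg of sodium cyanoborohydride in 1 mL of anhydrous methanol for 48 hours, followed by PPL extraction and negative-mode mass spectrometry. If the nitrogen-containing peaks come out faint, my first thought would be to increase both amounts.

Yes, use more. A faint signal can mislead with this material when the reagents are in large excess. Around 50 equivalents of acetate and 10 of cyanoborohydride per sample oxygen can give roughly half the signal of the standard dose, and nobody yet knows why.

Your amounts are nowhere near that. Dividing by the sample oxygen gives about 0.2 equivalents of acetate and 0.04 of reductant, a fiftieth of the standard 10 and 2. That is an ordinary underdose. For your material and workup, 10 and 2 gives more signal than either a fifth as much or five times as much, so you already know where to aim.

Add 40.0 mg of ammonium acetate in 1 mL of anhydrous methanol under argon, and follow it 30 minutes later with 6.52 mg of sodium cyanoborohydride. After 48 hours at room temperature, evaporate the solvent, take up the residue in 250 mL of pH 2 water and extract on a 1 g PPL cartridge. Do the workup in a hood, as acid can release hydrogen cyanide. Change your draft to those amounts and run it alongside reagent-free controls.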